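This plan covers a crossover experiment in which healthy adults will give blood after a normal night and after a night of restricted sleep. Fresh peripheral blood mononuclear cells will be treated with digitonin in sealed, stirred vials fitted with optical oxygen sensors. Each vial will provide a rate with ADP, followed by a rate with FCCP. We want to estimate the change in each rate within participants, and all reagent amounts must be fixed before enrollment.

Before fixing the digitonin amount, we will require that it gives high and nearly equal rates with ADP (P) and FCCP (E), as expected of these cells when healthy and saturated with substrates. Simply taking the maximum of a digitonin titration on succinate and ADP would overdose them. That curve has two phases, and its highest point lies where E becomes suppressed, whichever sensor records it.

Calibration will use rested volunteers, at least 5 million cells/mL and the same processing delay as study visits, always under 24 hours. Each vial gets one dose between 2 and 6 µg/million cells alongside pyruvate and malate. We will wait 15 minutes, read P after ADP, glutamate and succinate, and step up FCCP to read E, omitting oligomycin. Both readings will be corrected for respiration resistant to rotenone and antimycin A.

E above P suggests underdosing. E below P suggests overdosing once FCCP overshoot is excluded. A fall in both disqualifies a dose regardless of their ratio.

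One dose and lot will serve both visits. The paired analysis will flag runs where either rate is under 80% of the other.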